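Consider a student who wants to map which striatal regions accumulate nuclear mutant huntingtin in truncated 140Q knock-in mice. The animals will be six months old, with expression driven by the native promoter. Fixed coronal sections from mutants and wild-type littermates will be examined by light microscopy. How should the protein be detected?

The natural choice is an antibody against the target's most conspicuous sequence. Such reasoning can fail, because an epitope that is present need not be detectable in every preparation. On direct blots from these mice, the anti-polyglutamine antibody 1C2 can miss a short fragment that mEM48 reveals. Laboratories report mixed outcomes, so a blot would call for checking both on nitrocellulose.

That difficulty concerns extracted protein on a membrane. This student is examining sections, where 1C2 does stain nuclear huntingtin.

Ordinary 1C2 immunohistochemistry is therefore suitable. Apply the standard antigen retrieval and blocking, process mutant and wild-type sections together, and counterstain the nuclei. Then score the proportion of positive nuclei in each region at matched anatomical levels.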